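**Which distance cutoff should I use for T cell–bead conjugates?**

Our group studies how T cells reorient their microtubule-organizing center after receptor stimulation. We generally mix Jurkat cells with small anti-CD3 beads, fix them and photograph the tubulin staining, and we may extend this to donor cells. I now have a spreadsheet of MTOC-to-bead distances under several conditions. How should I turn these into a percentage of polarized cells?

**Accepted answer:** Each number in your spreadsheet reflects where both the MTOC and the bead ended up. Jurkat cells can efficiently pull anti-CD3 beads inside, producing a small gap with no synapse at the surface. No cutoff distinguishes that from true reorientation.

For Jurkats, replace the beads with a planar surface. Let cells preloaded with mouse anti-CD3 land on anti-mouse IgG-coated chambers for 15 minutes at 37°C. After fixing and staining, take z-stacks and report the proportion whose MTOC lies at the center of the contact with the glass. Derive any height threshold from a non-activating adhesive surface.

Donor cells can also ingest beads. Fix them at 15 minutes and apply fluorescent anti-mouse IgG before permeabilizing, so that only exposed beads light up. Report the fraction enclosed or deeply wrapped. For confirmed external 4.5 µm beads, count an MTOC less than 4 µm from the bead center as polarized. If uptake is frequent, move these cells to glass too.

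How much uptake distorts scores has not been established, and it can coexist with real polarization. Beads remain reasonable wherever your own check shows it is rare.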